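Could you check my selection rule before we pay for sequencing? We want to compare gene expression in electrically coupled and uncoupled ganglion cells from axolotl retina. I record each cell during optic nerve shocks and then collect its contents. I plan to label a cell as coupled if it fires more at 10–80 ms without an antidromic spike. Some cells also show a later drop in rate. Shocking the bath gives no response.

Your rule could sort cells by how stimulation alters their excitability, which neither the missing spike nor the bath check rules out. Validate it before sequencing. In pilot cells, repeat the shocks with gap junctions blocked by 100 µM meclofenamic acid, and assess the early increase and late drop separately. If the drop disappears while the increase survives, the drug worked and your label is unsupported. Call those cells "shock-excited," because an intrinsic cause is also unproven. Blocker-sensitive suppression is a better marker, though it identifies cells receiving coupling-dependent feedback, which need not be coupled themselves.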